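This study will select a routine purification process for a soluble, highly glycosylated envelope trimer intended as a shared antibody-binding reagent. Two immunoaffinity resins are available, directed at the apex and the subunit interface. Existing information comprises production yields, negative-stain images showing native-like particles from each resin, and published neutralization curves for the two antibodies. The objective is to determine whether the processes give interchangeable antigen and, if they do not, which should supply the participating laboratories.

Conventional qualification confirms native shape and normalizes binding to an epitope remote from the column antibody's site. Its weakness is that the remote epitope may also change. Each resin enriches a population of whole molecules with its own glycosylation, so structurally similar products can differ antigenically throughout.

The primary comparison will therefore use one harvest, divided among both resins and a less selective reference, such as 2G12 for HIV-1 Env. Size exclusion will be identical. Every major epitope cluster will be assayed in replicate by surface plasmon resonance at matched trimer capture, without normalization to any antibody.

Beforehand, we will screen for evidence of strong selection, namely low yield, low stoichiometry, and shallow or plateauing neutralization. Full neutralization will not count as proof against selection, and no existing batch will be presumed representative. Only minor differences are anticipated if both resins recover nearly all the trimer.

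For HIV-1 Env, the provisional hypothesis is that PGT145 apex selection gives lower CD4-site and V3-glycan binding than PGT151 or 2G12 selection. Because support is limited to one genotype, comparisons will be two-sided and effect sizes will be reported.

Binding level and dissociation will be distinct endpoints, as the number of accessible sites can change while complex stability does not. Stoichiometry will be derived from Fab titrations as (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

Antigenic differences will then be examined against site-specific glycan mass spectrometry. Global profiles will not substitute, since they can obscure large local differences. Associations will be described as correlative.

The processes will be considered interchangeable only if all clusters agree within margins set in advance. Otherwise, we will select the process that best preserves the epitopes users require, considering the reference column or pooled preparations for broad coverage. We will not infer neutralization sensitivity from soluble-trimer binding, and any immunization advantage of broader preparations remains untested.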